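A worm biologist naturally assumes that a gentle spin removes only debris. Without detergent, however, it also pellets membranes and their proteins, sometimes more in a mutant than in controls. A protein that has merely moved then looks scarce on the blot. Whenever a discarded fraction holds a variable share of the target, the retained fraction misleads.

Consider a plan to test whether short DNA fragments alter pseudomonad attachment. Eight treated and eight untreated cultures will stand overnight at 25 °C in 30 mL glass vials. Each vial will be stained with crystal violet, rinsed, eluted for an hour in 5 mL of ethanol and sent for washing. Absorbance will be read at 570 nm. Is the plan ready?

The plan measures an extract and abandons its source. If treatment changes how firmly the target is held, extracts represent their sources unequally. The vial corresponds to the pellet, and the ethanol to the supernatant. Films grown with short DNA can hold back more dye, so increased attachment could be missed.

Even precise, matching ethanol readings can therefore conceal a difference in bound dye, and the plan needs another step. A pellet can be resuspended, but this residue must be extracted. Drain all sixteen vials, add 5 mL of 10% acetic acid to each, and elute for an hour. Read at 570 nm against acetic acid, and report both fractions for both groups.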